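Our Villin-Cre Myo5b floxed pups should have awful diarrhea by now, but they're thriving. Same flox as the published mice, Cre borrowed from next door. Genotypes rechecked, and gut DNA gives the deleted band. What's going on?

My best bet is incomplete deletion. PCR can give a deleted band from a small minority of cells, while the remaining normal epithelium probably keeps the pups healthy. Villin-Cre lines aren't interchangeable, so get the exact allele or stock number from next door and compare it with the paper's. I'd consider these causes, in order:

1. The Cre is constitutive but mosaic or partly silenced. The Robine line, Tg(Vil1-cre)20Syr, can leave sizeable patches undeleted, while Villin-Cre 1000 (JAX 021504) can delete more completely. This varies between floxed alleles and labs, so check by staining. If you find patches, get fresh stock of the published driver or JAX 021504, and stain again before expanding.
2. The borrowed line is actually Villin-CreERT2. Generic Cre primers detect both, and slight leakiness can explain your band. Run an ERT2-specific PCR. If positive, get constitutive Villin-Cre or induce adults with tamoxifen, monitoring daily because they can decline within days.
3. The band comes from germline recombination, and the gut Cre is doing little. If tail DNA also gives the deleted band, choose breeders without it.

Alongside those PCRs, stain small intestinal and colonic Swiss rolls from several pups for MYO5B with a Cre-negative littermate. Near-normal staining suggests uninduced CreERT2 or inactive Cre, while patches indicate mosaicism. If your antibody is poor, run qPCR within the floxed exon on EDTA-isolated epithelium, since whole gut always retains undeleted cells.

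If MYO5B really is gone throughout, look for microvillus inclusions and subapical PAS staining, and compare strain background with the paper. Also check Mendelian ratios, because severely affected pups may have been eaten before you counted them.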